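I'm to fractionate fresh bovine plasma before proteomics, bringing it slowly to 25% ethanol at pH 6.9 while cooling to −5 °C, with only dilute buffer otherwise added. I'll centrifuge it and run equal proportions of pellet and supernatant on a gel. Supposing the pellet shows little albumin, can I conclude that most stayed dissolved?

Unequal loading would be the standard objection, but the lanes represent equal proportions. I am, though, relying on native solubility after adding a solvent, which fails if the protein has lost its fold. SP3 bead cleanup shows this: from pH 6.0 MES with SDS and Triton X-100, about 63% ethanol puts over 90% of albumin on the beads, probably by aggregating denatured chains.

My plasma meets no denaturing detergent, and these are classical cold ethanol fractionation conditions, under which albumin remains folded and soluble while immunoglobulins precipitate. Native behaviour is the right guide. I'll read the gel at face value and take the supernatant as the albumin fraction.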